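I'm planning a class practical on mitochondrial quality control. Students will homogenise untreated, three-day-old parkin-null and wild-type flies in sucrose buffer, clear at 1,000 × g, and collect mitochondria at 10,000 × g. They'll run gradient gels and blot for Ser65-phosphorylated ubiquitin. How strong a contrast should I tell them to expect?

**Best answer:** You're looking for a product of damage with a procedure designed around intact material. When damage alters the property used for sorting, that product can go out with the waste. It happens with the tissue protein versican: purify it by its charged sugar chains, and you lose the clipped ends that have none.

In your mutants, the mark is mostly on enlarged, disrupted muscle mitochondria. They may drop out in the first spin or fragment and stay suspended in the second; neither route is established. Either way, expect little contrast, and a class concluding that losing parkin hardly affects the mark.

For a clear result, have them blot whole-fly detergent lysate. Bead-beat ten flies in 180 µL of chilled RIPA with protease and phosphatase inhibitors, then leave on ice for ten minutes. Spin at 21,000 × g for five minutes, respin the supernatant for ten, and load 30 µg. Now they can expect a strong mutant signal beside an almost blank wild-type lane.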